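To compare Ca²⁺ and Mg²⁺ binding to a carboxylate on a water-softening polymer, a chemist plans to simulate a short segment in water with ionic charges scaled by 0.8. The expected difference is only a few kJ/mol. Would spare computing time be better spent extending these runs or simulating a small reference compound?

Each computed affinity equals the true value plus model error plus noise. Subtracting gives

computed gap = true gap + (Ca²⁺ error − Mg²⁺ error) + noise.

Longer runs shrink only the noise. For aqueous acetate at 0.8, calcium underbinding can make the bracket about 3 kJ/mol, so the polymer is at risk too. Estimating the errors requires known affinities. Choose the reference compound: simulate both ions with acetate under the same settings, compare with experiment, and adjust whichever misses. If calcium underbinds, try 0.85 for its system and recheck before ranking the ions.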